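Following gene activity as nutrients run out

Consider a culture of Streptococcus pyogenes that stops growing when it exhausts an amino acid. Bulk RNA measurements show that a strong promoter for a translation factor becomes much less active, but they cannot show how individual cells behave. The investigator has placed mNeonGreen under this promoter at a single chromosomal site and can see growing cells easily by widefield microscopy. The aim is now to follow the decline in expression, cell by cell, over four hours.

The customary design adds an ASV-ended ssrA degradation tag, but in this organism that makes single-copy mNeonGreen nearly invisible. Use the species' own tag with the LDD ending. Despite its reputation for stability, LDD preserves visibility while removing about half the signal within three hours of synthesis stopping. Evidence for this is limited, so confirm that growing cells outshine a promoterless control, then block translation and measure the decline. Choose by observed visibility first, and then take the mildest tag that decays enough within the experiment.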